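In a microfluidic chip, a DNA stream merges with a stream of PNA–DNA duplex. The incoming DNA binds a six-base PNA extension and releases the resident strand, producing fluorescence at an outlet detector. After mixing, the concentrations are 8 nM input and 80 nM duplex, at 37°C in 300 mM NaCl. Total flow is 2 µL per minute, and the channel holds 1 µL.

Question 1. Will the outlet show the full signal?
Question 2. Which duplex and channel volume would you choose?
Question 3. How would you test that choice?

Answer 1. A hasty calculation would predict 90% signal within the 30-second transit, then blame the dim outlet on poor mixing. It borrows 10⁶ M⁻¹s⁻¹ from all-DNA reactions. Displacement from PNA is at least about tenfold slower, so most input will leave unreacted.

Answer 2. First lengthen the toehold to ten bases, because the rate continues rising past six, reaching at best about 10⁵ M⁻¹s⁻¹. For excess duplex at concentration R, the required residence time is t90 ≈ 2.3/(kR). At 80 nM, this is about five minutes, or 16 minutes using a cautious 3 × 10⁴ M⁻¹s⁻¹. Multiplying the cautious time by the flow gives a channel volume of about 32 µL.

Answer 3. Stop the flow and read every 15 seconds for an hour, using premixed, fully reacted solution as the endpoint reference. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)], calculate k = k_obs/R, and confirm that doubling R doubles k_obs. Size the final channel from that value, since the planning rates reflect only one sequence family.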